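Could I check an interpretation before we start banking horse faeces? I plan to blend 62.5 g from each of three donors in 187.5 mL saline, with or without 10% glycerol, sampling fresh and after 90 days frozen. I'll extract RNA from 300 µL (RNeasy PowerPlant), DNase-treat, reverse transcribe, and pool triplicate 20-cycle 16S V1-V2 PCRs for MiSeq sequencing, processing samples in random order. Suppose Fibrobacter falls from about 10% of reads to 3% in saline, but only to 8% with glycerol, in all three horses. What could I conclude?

I'll start with what becomes a read: mostly ribosomal RNA, since DNase removes the genomic copies. If freezing and thawing rupture Fibrobacter, its RNA spills into a slurry rich in RNases and is largely lost. A cell that dies intact, however, can keep its ribosomes and still be counted. That matters for a strict anaerobe exposed to air during blending, so even the fresh 10% needn't all represent living cells.

Next comes extraction. Fibrobacter clings to fibre, which can settle or be left behind by a pipette, and freezing might make tougher bacteria release their RNA more readily. Could altered recovery explain the result? To push Fibrobacter from 10% to 3% by dilution alone, everything else would have to yield about 3.6 times as much RNA. That seems large, and with well-mixed aliquots I wouldn't expect fibre loss to single out frozen saline in all three horses. Your fresh samples with and without glycerol check its direct effect on extraction, while reverse transcription and primer biases should be similar across treatments.

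Could reagent DNA, entering after the DNase step, dilute the signal instead? It would need to supply about 70% of the frozen saline reads. Your 300 µL contains roughly 75 mg of faeces, extremely rich in rRNA, and you use only 20 cycles with randomised processing, so I can dismiss that.

I would conclude that freezing for 90 days and thawing in saline substantially reduces Fibrobacter's share of community rRNA, and that 10% glycerol largely prevents this in these donors, retaining about 80% of the fresh share against 30%. Protection from lysis is the likeliest explanation, and it supports banking with glycerol. Those figures describe relative rRNA preservation, so a claim about the percentage of cells surviving would need anaerobic culture.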